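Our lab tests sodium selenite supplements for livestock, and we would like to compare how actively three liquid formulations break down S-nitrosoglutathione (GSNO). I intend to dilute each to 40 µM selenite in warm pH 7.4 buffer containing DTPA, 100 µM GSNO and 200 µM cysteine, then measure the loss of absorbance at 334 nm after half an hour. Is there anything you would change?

Yes, I would watch the whole reaction. At that dose, GSNO may vanish inside five minutes, and broadly absorbing by-products can then push the reading back up until it levels off. An excellent formulation could seem to stop halfway, even with a 500 nm background correction.

Take a spectrum of GSNO alone, add the supplement followed by cysteine, and rescan at least twice a minute for 30 minutes. Using A = A334 − A500, find the bottom of each curve and report its time along with the fraction lost, (A_start − A_min)/A_start. Any later rise means the true fraction may be higher. Look for disappearance of the 334 nm band to judge completion, and for increasing raw A480 to detect by-products.

All three formulations may consume everything, so distinguish them by speed. Fit the downward stretch to c + a·exp(−bt) and compare b. Also try dilutions giving 0.5–3 µM selenite, where extent is easier to see. These timings apply to simple buffers and additives might shift them, so run pure selenite alongside.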